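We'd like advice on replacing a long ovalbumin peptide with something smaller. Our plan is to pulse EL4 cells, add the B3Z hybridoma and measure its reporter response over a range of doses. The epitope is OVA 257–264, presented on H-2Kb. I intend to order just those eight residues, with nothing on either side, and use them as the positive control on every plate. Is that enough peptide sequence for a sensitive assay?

Yes, those eight residues are the right reagent. Extra upstream sequence matters for the class II ovalbumin epitope seen by DO11.10 on I-Ad, where cutting the native flank from four residues to two costs about sevenfold in potency. Class II grooves are open at the ends, so a bound peptide can extend beyond its core.

H-2Kb is a class I molecule. Its closed groove holds the peptide's own N-terminus in a pocket, leaving no flank to preserve. An extended version would generally need trimming before it could be presented well.

Order native 257–264 with a free N-terminal amine and a free C-terminal acid, since both ends take part in binding. Prepare a stock of known molarity and freeze aliquots. Pulse the EL4 cells with a dilution series, wash them, add B3Z and read the reporter as usual, including unpulsed cells for background. Then pick a concentration on the plateau and use the eight-residue peptide at that dose as your plate control.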